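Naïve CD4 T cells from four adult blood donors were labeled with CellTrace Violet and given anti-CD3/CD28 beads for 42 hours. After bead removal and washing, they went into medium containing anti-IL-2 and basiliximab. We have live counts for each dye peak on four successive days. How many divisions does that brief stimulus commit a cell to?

These cultures lack cytokine support, so few cells will survive to the plateau. A founder dividing i times leaves 2^i descendants, so N_i cells represent C_i = N_i/2^i founders. Mean division is therefore Σ(i × C_i)/ΣC_i, which becomes unreliable as death empties the denominator.

Repeat with 31.6 U/mL IL-2 alongside 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab. Although this exceeds the antibodies' neutralizing capacity, it sustains survival without prolonging division. Report the highest daily mean. These doses come from one laboratory, so confirm that division matches antibodies-only wells while those remain countable.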